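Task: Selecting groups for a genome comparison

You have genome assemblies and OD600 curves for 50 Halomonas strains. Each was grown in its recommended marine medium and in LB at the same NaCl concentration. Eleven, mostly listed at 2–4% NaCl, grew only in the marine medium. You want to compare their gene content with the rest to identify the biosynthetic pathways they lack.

Ordinarily these curves would define the groups, but that confuses nutrient needs with salt needs, which are often higher in LB. Roughly three quarters of the low-salt failures may switch groups given NaCl alone.

Before comparing genomes, retest in LB with 80 g total NaCl per litre, using 20 g as the fallback and marine medium as the viability control. Allow frozen stocks 14 days, confirm recoveries by subculture, and regroup. Treat persistent failures as unexplained until adding a specific nutrient restores growth.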